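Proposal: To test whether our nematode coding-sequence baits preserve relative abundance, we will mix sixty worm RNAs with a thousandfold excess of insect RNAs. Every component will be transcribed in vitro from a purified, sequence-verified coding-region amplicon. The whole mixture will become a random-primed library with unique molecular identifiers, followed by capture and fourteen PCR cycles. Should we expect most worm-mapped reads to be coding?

Review: PCR duplication is the obvious objection, but the molecular identifiers let you collapse copies. The design also resembles a riskier one, in which enrichment alone must exclude a huge background and even modest leakage swamps the target counts. When a nematode is captured from total tissue RNA, multimapping rRNA can persist, leaving only 20-30% of its mapped reads countable, compared with about half after poly(A) selection. That effect is unexplained and varies between labs, so anyone using tissue should check for it in a pilot.

Whatever its route, however, the carryover needs rRNA in the input. Your mixture is made entirely from coding-region templates and contains none. Poly(A) selection would have no ribosomal material to remove. Expect nearly all worm-mapped reads to be coding, capture the library as proposed, and compare the deduplicated counts with your input ratios.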